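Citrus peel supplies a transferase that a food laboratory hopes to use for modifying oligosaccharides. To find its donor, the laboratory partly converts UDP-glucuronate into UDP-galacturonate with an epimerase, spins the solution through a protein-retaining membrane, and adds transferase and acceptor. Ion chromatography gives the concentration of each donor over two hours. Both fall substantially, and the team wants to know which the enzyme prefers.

Ordinarily one compares depletion rates, but epimerase passing the membrane can couple them. Let only donor A react, at rate v, while fast epimerisation holds B = K × A. Then d(A + B)/dt = −v, giving dB/dt = −Kv/(1 + K). Thus B falls without ever being transferred.

The products, however, contain only A's sugar. Therefore, identify the transferred sugars, and assign donors using filtrate that fails to epimerise freshly added UDP-glucuronate over two hours. If it does epimerise, remove the activity by other means and repeat that test first.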